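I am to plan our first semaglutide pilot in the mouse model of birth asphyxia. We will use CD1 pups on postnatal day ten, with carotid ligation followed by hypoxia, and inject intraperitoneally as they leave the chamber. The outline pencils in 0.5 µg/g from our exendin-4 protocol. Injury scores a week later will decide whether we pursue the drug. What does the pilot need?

The dose has to change first. At 0.5 µg/g, semaglutide does not reduce injury scores in these pups, and bench experience says I should expect extra deaths. It also makes them hypoglycaemic within 30 minutes and leaves them low a day later. As outlined, my pilot could discard a useful drug.

I will give 0.25 µg/g once, immediately after hypoxia, with 2 mg/g oral glucose. For a 6 g pup, that means 1.5 µg of drug and 12 mg of glucose. This combination prevents the hypoglycaemia and protects roughly as well as exendin-4. I cannot assume that halving the dose is enough by itself.

I also need injured littermates on vehicle plus glucose. I will read blood glucose in both groups at 30 minutes, 2 hours and 24 hours. Since the best feeding schedule is unknown, the first glucose goes in with the injection and the readings will guide repeats.

I will tally deaths by group and, if dead pups get the maximum score, show survivors separately too. The revised dose and glucose go into the outline today.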